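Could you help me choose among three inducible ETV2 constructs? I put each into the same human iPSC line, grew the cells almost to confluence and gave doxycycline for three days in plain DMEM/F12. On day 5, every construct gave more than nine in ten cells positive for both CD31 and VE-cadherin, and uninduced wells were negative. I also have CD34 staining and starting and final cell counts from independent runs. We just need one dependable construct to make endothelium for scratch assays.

You can choose from the data you have. A ranking becomes doubtful when a candidate scores low in a single culture setup, since an unsuitable base medium or the lack of a day 2 passage can hide its ability. Your cells were induced in plain DMEM/F12, where ETV2 works well in dense, undisturbed wells, and every construct is already near the ceiling. There is no low score to explain, so go ahead with an ordinary comparison.

1. Apply the same live, single-cell gates to all samples, and check the positive gates against each construct's uninduced wells.
2. Tabulate VE-cadherin, CD31 and CD34 individually for every run. A high double-positive fraction does not tell you what CD34 is doing.
3. Work out how many endothelial cells you get from each starting cell. As you did not split the cultures, this is simply (positive fraction × cells harvested) ÷ starting cells. Equally pure cultures can contain very different numbers of cells.
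4. Prefer the construct with the highest consistent yield. If the gaps are no larger than the variation between runs, call it a tie and take the one that is easiest to maintain.
5. Put that construct into a second iPSC line and repeat your present protocol, to make sure the result is not peculiar to one background.
6. Check that the resulting cells take up acetylated LDL, form tubes and raise ICAM1 in response to TNF-α. Include untreated cells as the baseline for ICAM1. Your scratch assays depend on endothelial behavior, which surface staining alone cannot establish.

If those checks pass, bank the line and begin your assays. Write the induction medium into the protocol exactly as you used it, because adding insulin to it can reduce ETV2 conversion.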